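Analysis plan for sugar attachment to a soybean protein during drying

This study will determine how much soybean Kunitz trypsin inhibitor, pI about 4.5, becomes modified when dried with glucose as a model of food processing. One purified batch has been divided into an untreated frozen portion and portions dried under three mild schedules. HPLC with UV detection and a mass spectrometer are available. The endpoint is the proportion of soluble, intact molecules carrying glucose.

**Rationale.** Glycation will be measured by boronate affinity at reduced ionic strength. Conventional loading in 250 mM ammonium acetate, with or without magnesium, risks retaining unmodified acidic protein and scoring it as glycated.

**Preparation.** All portions will undergo size exclusion to eliminate glucose and interfering absorbers. The initial mobile phase will contain only ammonium acetate at 100 mM (7.71 g/L), titrated to pH 8.6 with sodium hydroxide. The eluent will additionally contain 400 mM sorbitol (72.9 g/L).

**Separation.** A 7.5 × 75 mm TSKgel Boronate-5PW column will operate at 0.8 mL/min and 40 °C. The program will comprise loading (6 minutes), elution (10 minutes), cleaning in 100 mM acetic acid (5 minutes) and re-equilibration.

**Primary qualification.** Before schedules are compared, untreated and dried protein will be injected in triplicate at 50, 75, 100, 150 and 250 mM ammonium acetate. Among concentrations with acceptable repeatability, the one giving the least untreated binding will be adopted. Sorbitol will then be increased to confirm a plateau in bound area, because partial elution underestimates the endpoint.

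**Identity checks.** Reducing salt can also reduce retention of treated protein, so intact masses will be acquired for both fractions. Higher salt will be considered only if substantial glycated protein, at +162 Da per glucose, passes through. The retained fraction will be inspected for unglycated variants, including species at −18 Da. These will be reported as interference, since subtraction of the untreated value cannot correct for products formed during drying.

**Calculation.** Apparent glycation will equal 100 × retained area / (retained area + unretained area), using blank-subtracted signals at 280 nm. The untreated percentage will accompany every result.

**Limitations.** The initial settings derive from a single fungal enzyme on this column type. Their suitability for a plant protein will be judged from the qualification and identity checks, after which conditions will be fixed for all schedules.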